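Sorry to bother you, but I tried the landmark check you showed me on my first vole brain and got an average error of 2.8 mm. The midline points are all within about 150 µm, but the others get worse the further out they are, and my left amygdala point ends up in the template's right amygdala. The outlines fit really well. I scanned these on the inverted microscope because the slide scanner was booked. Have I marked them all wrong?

Your marks are probably fine. This looks like a left-right flip between your images and the template. A mirrored brain still fits the outline because it's nearly symmetrical, and midline points barely move, but every other point misses by about twice its distance from the midline. The inverted microscope is the likely source, since slides go on coverslip down and the image can come out mirrored relative to the scanner's.

1. Test it on a copy of your registered landmarks by reflecting them across the template's midline and recalculating the error. If the lateral points drop to something like your midline's 150 µm, you've found the problem.

2. Confirm which side is really which, because swapped left and right labels or a reversed template axis would give the same result. Compare an image with the actual slide, using a notch, injection site or distinctive tear. You can also image lettering on a slide with both instruments, using the same loading and export settings as for your sections.

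3. If the images are mirrored, keep the originals, flip copies of every channel and rerun the registration. Flip the landmark coordinates with them so you needn't mark everything again. If the images are correct, fix the landmark labels or the orientation setting instead.

4. If only some sections improve, check those individually, since free-floating sections can turn over during mounting. Without a physical marker or known asymmetry, record their side as uncertain.

Check anything else you scanned in that session before using it for comparisons between hemispheres. For the next brain, make a shallow nick along one hemisphere before sectioning, away from your region of interest, so any flip is obvious at a glance. And it's no bother, this is just what the landmark check is meant to catch.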